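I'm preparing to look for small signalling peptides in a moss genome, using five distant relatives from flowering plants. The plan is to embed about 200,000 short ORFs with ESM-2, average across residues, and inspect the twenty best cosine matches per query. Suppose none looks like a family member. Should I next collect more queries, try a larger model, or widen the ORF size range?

Before any of those, examine the step they would all leave in place: choosing a few winners from an enormous field by orientation alone. If related items are partly recognizable by how long their vectors are, that choice lets impostors overtake them. Extra queries would face the same handicap, and extra ORFs would add competitors.

Bacterial microcins embedded with ESM-1b can be missed by every query under cosine, yet found with Manhattan or Euclidean distance. Lost length is probably why, but the evidence is narrow and other labs' results are inconsistent. With your model and family, I only suspect the same problem. It could make you abandon a family that the moss really has.

Your cheapest next move is to rerank the existing vectors, without normalization, by Manhattan and Euclidean distance. To choose among the metrics, add one known peptide to the full 200,000 ORFs and search with the other four, repeating for each in turn. A usable metric should return the planted peptide within the top five. Inspect moss candidates under whichever does best, and if none passes, treat the search as uninformative about absence.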